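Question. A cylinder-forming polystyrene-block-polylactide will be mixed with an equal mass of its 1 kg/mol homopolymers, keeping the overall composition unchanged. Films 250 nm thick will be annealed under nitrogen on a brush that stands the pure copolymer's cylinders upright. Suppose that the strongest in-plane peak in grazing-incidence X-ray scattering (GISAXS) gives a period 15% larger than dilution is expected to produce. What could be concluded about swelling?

Model answer. The surface was chosen for a pure material, but half of what will touch it is something else. A surface is neutral only while competing arrangements cost about the same. Short chains probably collect at a hard wall, because they are rich in ends, and can then favour whichever arrangement lets them reach it.

Here the added homopolymers might lay the cylinders down. The dominant in-plane reflection would then move from the primary position, q*, to about (√3/2)q*, raising the apparent period by about 15%. Anyone assuming upright cylinders would overestimate the swelling.

Extra swelling therefore cannot yet be claimed, because a brush rule for a neat copolymer can give the opposite orientation in a blend rich in very short homopolymer. In such PS-b-PMMA blends on a brush of about 70% styrene, cylinders lie flat and lamellae mostly stand, even through 300 nm. For the polylactide material, reversal is only a suspicion.

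To settle it, prepare a series starting at low homopolymer loading and follow q* through it, without assuming that the brightest peak is the primary one. A dominant in-plane peak near 0.87q* would indicate horizontal cylinders. Confirm the orientation in a cross-section of the actual blend, and calculate swelling from the tracked q*.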